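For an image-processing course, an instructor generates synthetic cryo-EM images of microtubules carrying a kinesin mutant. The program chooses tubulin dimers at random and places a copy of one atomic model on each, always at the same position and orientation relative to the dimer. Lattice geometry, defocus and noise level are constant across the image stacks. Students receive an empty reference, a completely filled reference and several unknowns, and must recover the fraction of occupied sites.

Each head contributes a wave to the 80 Å layer line. With N sites and an occupied fraction f, the summed motor amplitude is proportional to Nf. Gaussian axial scatter of root-mean-square size σ puts the waves partly out of step, giving an intensity proportional to f² × exp(−4π²σ²/80²).

In real specimens, a mutation can increase σ, so that a well-covered filament appears sparsely covered. This program, however, gives every head an identical placement. Thus σ is zero, the exponential equals one, and the ordinary layer-line measurement determines f.

Average the power spectra within each stack, subtract the local background, and integrate the same region of the 80 Å line to obtain I. Random vacancies add diffuse scattering, which is largely removed with the background. Provided the empty reference gives a negligible line,

f ≈ √(I/I_full).

A quarter of the full intensity therefore really does mean that half the sites are filled. If the empty reference contributes appreciably, simulate a few known occupancies and read the unknowns from that calibration curve.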